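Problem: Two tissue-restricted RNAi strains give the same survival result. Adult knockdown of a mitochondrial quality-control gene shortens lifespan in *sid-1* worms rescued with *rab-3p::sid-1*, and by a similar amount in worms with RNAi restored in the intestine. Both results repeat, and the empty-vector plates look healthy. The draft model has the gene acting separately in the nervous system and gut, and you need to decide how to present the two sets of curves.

Likely explanation: Both strains may be losing the gene in the gut. The nominally neuronal *rab-3* promoter can drive intestinal expression from approximately day 5 of adulthood, early enough to cover most of a survival assay. Two matching curves therefore do not establish two sites of action. Only a few constructs are known to behave this way, and their leak has no demonstrated effect on lifespan, so treat it as a possibility to test.

What to do:

1. Examine a promoter reporter in 1-, 5- and 10-day-old adults, and older ones if available. Compare the rear of the intestine with that of nontransgenic age-mates, since old guts autofluoresce.
2. Feed both strains *elt-2*, *bli-3* and *unc-112* RNAi to detect intestinal, hypodermal and muscle responses, respectively. Run RNAi-competent and unrescued worms in parallel. Intestinal drivers can also leak, even without visible stray fluorescence.
3. In aged adults, quantify knockdown of a fluorescent reporter within and beyond the intended tissue. This is the most informative check, because a strain can pass developmental tests and lose specificity afterward. Silencing in the old *rab-3* strain's gut leaves its survival curve ambiguous.
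4. Repeat the assays in the unrescued mutants, including lifespan on the target RNAi. Some intestinal silencing can survive loss of *sid-1*. An unchanged lifespan addresses that background activity, but says nothing about where the transgene is expressed.
5. Verify knockdown in the intestinal strain, or repeat with *nhx-2p::rde-1* rescue in a matched background. A confirmed effect of similar size means the gut could account for both curves, although a neuronal contribution remains possible.

How to report: Keep the separate neuronal role only if silencing stays neuronal at the relevant ages or independent evidence supports it. Otherwise, describe the *rab-3* result as a requirement in transgene-expressing cells, potentially including old intestine.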